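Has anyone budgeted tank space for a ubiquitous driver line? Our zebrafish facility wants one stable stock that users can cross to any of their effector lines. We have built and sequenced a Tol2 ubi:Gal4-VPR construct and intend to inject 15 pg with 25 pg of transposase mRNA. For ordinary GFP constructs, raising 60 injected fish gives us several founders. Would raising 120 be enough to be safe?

You are unlikely to have 120 to raise. Broad, sustained Gal4-VPR at that dose kills nearly all embryos within five days, and those that escape probably express too little to make useful founders.

Rebuild with QF-VPR, which needs QUAS effectors. It shares the activation domain but is much better tolerated, so Gal4's DNA-binding domain seems responsible. Softening the activator, as in KalTA4, may therefore not help.

Change the promoter too, because even QF-VPR is toxic at high levels, and ubiquitous lines can be scarce and weak. A heat-shock promoter gives broad expression on demand. Start with one hour at 37°C from day two. If your users depend on UAS stocks, test inducible or tissue-specific Gal4.

The evidence is largely from a single lab, so pilot 1, 3, 7.5 and 15 pg with transposase and score health through day five before allocating tanks. When you have founders, check their offspring for both reporter brightness and the intended action of an effector before distributing the stock.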